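A limited resource given to one contender is withheld from another. Take programs that judge reconstructed transcripts by how many sequencing reads support them. A short transcript may be entirely accurate, but if a longer one contains it and is awarded its reads, it gets the lowest mark. Its performance depends on who else is in the pool. Now let's take that idea to the bench.

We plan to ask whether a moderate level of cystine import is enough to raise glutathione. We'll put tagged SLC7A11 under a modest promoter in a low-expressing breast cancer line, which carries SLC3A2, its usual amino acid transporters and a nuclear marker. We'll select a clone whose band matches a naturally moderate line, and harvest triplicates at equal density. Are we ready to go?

Ask who else is in this pool. We're adding a contender without adding any of what it needs, so some of it may go without. SLC7A11 is our short transcript. The reads are SLC3A2, its escort to the plasma membrane, and the other transporters already have claims on that. Our blot sees escorted and unescorted protein alike. So we'd probably get less import than we think, and might blame a feeble glutathione response on the biology.

With the software, we know that competition is responsible. In cells it's only the probable explanation, but the practical point holds: added SLC7A11 tends to give less uptake than an equal amount of endogenous protein, even at modest expression. So we aren't ready. Make several lines, some with distinctly stronger bands. Measure radiolabelled cystine uptake in unstressed cells, beside the parent and reference, in the linear range and with an erastin control. Subtract background, divide by cell number, and choose the line that matches. Expect it to look overexpressed on the blot.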